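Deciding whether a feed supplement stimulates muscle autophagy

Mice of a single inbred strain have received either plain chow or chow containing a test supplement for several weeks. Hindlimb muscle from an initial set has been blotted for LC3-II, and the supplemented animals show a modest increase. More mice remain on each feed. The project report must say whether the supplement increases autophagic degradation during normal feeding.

The existing blot cannot settle this, because a supplement that hindered degradation could also increase LC3-II. Compare the feeds with and without a colchicine block. At 0.4 mg/kg/day, the drug tends to elevate muscle LC3-II in mice that keep eating. It can separate genotypes that way, and the same reasoning applies to supplements. Findings differ among labs, so local validation is the essential step.

1. Validate in wild types eating plain chow. Inject colchicine or vehicle into the peritoneal cavity, repeat after 24 hours, and sample tibialis anterior 48 hours after the first dose. Proceed with fed animals alone only if LC3-II plainly increases.
2. Estimate sample size from the spread of those values. A modest effect will probably need more than five mice per group.
3. Split each feed group between colchicine and vehicle, following the validated schedule.
4. Where validation fails, or the response to induction is also wanted, add parallel groups fasted during the injections. Hold the dose steady, because even 0.6 mg/kg can cause deaths.
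5. Have fasting expressly authorized beforehand. Mice can lose around a fifth of their weight in 48 hours and reach humane endpoints. Maintain water, supervise closely, and confirm accumulation with as little fasting as possible. Animals frailer than four- to five-month-old males may not withstand it. Removing chow also removes the supplement.
6. Blot both feed groups together at about 100 µg per lane, expressing LC3-II relative to a loading control.
7. Obtain flux by deducting average vehicle LC3-II from average colchicine LC3-II. Test the supplement-by-colchicine interaction within each feeding state.
8. Back up an effect with electron microscopic vesicle counts and LC3 transcript measurements. On its own, p62 is unreliable because fasted muscle can gain it.

An effect in fasted mice supports a claim about induced flux alone. If fed controls showed no accumulation, the report should say that the basal effect is unresolved, and should not call the supplement inactive.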